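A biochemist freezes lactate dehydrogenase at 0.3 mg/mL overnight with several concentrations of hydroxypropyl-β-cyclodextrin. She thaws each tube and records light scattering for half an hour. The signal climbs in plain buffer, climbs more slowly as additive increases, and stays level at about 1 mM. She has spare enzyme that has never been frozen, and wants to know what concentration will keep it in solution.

Start from when the damage happens. Total loss equals loss before recording plus loss during recording. A slope contains no measure of the first term.

Next, write intensity approximately as I = Σnᵢsᵢ, where nᵢ counts particles of one size and sᵢ is the light each scatters. Large particles dominate this sum. If they stop growing, dI/dt approaches zero, even when they contain nearly all the enzyme. Rescue and arrested growth therefore give the same slope.

Separating them requires a mass balance. Centrifugation removes precipitate, and absorbance is proportional to the protein remaining. With supernatant absorbance A and never-frozen absorbance A₀, it follows that:

Precipitated fraction = 1 − A/A₀.

Dose cannot substitute for this measurement. Submillimolar cyclodextrin reduces damage to some proteins, while another may need tens of millimolar. She should freeze a series from well below 1 mM to around 100 mM, spin everything identically, and choose the dose where loss reaches zero. A benchtop spin may remove less than an ultracentrifuge. Any rival additive needs the same measurement, since slopes can rank candidates differently.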